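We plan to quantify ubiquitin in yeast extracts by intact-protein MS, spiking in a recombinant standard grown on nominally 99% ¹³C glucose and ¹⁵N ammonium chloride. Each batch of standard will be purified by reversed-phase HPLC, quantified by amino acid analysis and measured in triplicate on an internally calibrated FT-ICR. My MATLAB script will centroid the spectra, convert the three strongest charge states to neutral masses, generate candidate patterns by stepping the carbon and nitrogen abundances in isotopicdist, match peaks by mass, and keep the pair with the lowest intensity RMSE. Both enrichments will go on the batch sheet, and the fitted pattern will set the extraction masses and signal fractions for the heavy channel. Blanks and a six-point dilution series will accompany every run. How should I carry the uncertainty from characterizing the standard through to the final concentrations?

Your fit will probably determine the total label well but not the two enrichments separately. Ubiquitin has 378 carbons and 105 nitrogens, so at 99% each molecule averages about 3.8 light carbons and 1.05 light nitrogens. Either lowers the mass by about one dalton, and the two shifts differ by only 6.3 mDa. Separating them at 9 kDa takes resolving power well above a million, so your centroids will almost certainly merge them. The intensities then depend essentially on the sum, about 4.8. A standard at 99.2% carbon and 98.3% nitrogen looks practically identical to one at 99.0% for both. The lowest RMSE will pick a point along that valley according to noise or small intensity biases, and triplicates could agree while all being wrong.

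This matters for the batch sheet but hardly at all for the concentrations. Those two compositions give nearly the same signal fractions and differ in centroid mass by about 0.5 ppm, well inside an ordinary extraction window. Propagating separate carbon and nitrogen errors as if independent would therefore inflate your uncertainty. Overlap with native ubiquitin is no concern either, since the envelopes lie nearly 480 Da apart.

All of that assumes the simulated peaks are in the right places. The instrument has a calibrant, but what checks the calculation? Reasoning supplies that question, while the answer comes only from experimental tests of the software, so far limited: near full enrichment, isotopicdist can misplace protein peaks by 15 ppm or more. That could spoil peak matching and extraction in every replicate.

Generate the patterns with a direct calculator such as emass, and test it before fitting. At 100% labelling it should reproduce, well within 1 ppm, the unlabelled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Then match peaks within 1 ppm, if your calibration supports that, and report a joint enrichment range wherever the valley remains.

Propagate by Monte Carlo, drawing the enrichments as pairs and recalculating the signal fractions each time. Draw the amino acid analysis value once per batch, and spike volumes and peak ratios per sample. Report 95% intervals with the shared batch component stated separately.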